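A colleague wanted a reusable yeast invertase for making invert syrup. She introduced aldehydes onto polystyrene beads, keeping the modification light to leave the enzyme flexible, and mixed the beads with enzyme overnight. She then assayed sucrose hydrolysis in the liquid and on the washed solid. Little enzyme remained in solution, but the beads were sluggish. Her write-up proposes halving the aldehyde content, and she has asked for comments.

Polystyrene is hydrophobic and adsorbs protein unaided. Halving the aldehydes would expose more of it, which probably harms invertase more than additional bonds would. I recommend preparing heavily functionalized beads or adding a hydrophilic coating. Also quench some beads with sodium borohydride, wash them, and offer them enzyme. Substantial uptake means that adsorption occurs without aldehydes. This advice extrapolates from limited evidence on lignin, so compare old and new beads at equal protein loading and contact time, and keep whichever gives more activity per gram of washed solid.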